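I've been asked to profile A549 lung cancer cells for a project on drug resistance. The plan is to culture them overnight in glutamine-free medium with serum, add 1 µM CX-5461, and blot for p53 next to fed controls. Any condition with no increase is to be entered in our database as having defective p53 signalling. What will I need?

That dose comes from complete medium, and these cells will have no glutamine. In some cancer lines this leaves p53 flat, and the drug can fail even to lower pre-rRNA. I could end up recording a working pathway as defective.

So I need pre-rRNA RT-qPCR beside the blot, each against its own medium's vehicle. If neither moves, I'll try 10 µM first, though I only know that rescue to work in HCT116. I'll plate vehicle, 1 and 10 µM in both media, and profile at the lowest dose that lowers pre-rRNA and raises p53.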